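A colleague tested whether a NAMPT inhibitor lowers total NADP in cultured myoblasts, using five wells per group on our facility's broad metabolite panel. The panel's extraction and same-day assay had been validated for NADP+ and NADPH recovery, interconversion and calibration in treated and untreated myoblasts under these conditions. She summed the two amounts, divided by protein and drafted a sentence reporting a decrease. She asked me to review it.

Sending her back to the bench would be a mistake. A general panel can misstate the direction of an NADP change when the cofactors degrade, interconvert or ionize differently between groups, and matched replicates cannot exclude that. Such data call for fresh samples and a targeted assay that preserves both forms. Here, however, the extraction and measurement were already validated for both cofactors in comparable cells, including treated ones. Her calculation stands. I approved reporting the decrease with its fold change and confidence interval, showing both forms alongside the total.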